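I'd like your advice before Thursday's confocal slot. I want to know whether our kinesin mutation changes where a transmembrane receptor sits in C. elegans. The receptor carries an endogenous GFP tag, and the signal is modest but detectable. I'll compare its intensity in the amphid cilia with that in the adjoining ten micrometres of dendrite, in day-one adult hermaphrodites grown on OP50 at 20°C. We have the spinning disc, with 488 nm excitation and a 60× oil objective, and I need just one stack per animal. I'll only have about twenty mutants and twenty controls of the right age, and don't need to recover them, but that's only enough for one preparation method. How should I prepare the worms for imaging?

You are measuring a ratio between two small neighbouring compartments, with modest signal and no spare animals. The preparation must hold the head still for one stack without moving the receptor or dimming its tag.

Fixation would stop all movement, but it can also weaken GFP, raise background and distort membranes. With an endogenous tag you have little brightness to give away, so I would image live.

Sodium azide is convenient, but it immobilises worms by poisoning respiration. Falling ATP stops motors, including those carrying cargo along cilia, while membrane proteins can continue diffusing. A quick stack might escape much redistribution, but you would be disturbing the very process that distinguishes your genotypes. Metabolic stress can also acidify cells and dim GFP.

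Levamisole contracts body muscle by activating acetylcholine receptors. It leaves the energy supply intact, so ciliary transport should continue. It shortens the animal somewhat and can affect neural activity, but I would not expect a brief exposure to shift your receptor appreciably. Occasional nose twitches are manageable when you need only one fast stack.

Beads on a stiff pad avoid drugs altogether, but they depend on compression and often leave the nose moving, which is exactly where you need stillness. That seems a poor trade with only twenty animals per group.

The remaining materials matter mostly through time. A pad that dries concentrates salts and squeezes the head, while a sealed coverslip gradually limits oxygen. Removal from food can also alter sensory receptor trafficking. Fresh pads and short mounts should keep all three effects small. Bacteria carried over can add background, but a brief crawl on clean agar removes most of them, and gut autofluorescence lies well behind your region.

Mount the worms live in 10 mM levamisole in M9 on fresh 5% agarose pads, under a number 1.5 coverslip, allowing about five minutes for paralysis. Take two precautions: mount about five at a time so that you finish within twenty minutes, and alternate genotypes using identical acquisition settings. I am confident that this is a sound choice, although very rapid trafficking of your particular receptor remains a small risk.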